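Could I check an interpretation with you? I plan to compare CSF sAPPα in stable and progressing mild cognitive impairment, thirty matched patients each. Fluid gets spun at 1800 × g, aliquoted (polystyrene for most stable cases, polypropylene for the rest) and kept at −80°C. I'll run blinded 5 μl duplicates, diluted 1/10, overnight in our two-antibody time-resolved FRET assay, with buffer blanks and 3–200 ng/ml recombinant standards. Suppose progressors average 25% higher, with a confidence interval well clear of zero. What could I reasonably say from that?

Let's start with the tubes, because plastic partly tracks diagnosis here. If polystyrene removed sAPPα, our stable group would read low. To create a 25% excess in progressors, we would need a 20% loss relative to polypropylene if every stable sample were in polystyrene, and more since only most are.

Where does the polypropylene rule come from? Largely from Aβ42, a small, hydrophobic, aggregation-prone peptide present at around a nanogram per millilitre or less. Our analyte is a large, acidic, soluble glycoprotein, typically at hundreds of nanograms per millilitre, and it lacks Aβ's hydrophobic tail. It must also compete for the wall with albumin and everything else in neat CSF. Roughly, a 0.5 ml aliquot holds 200 μg of protein and touches a few square centimetres of plastic, which can bind about 1 μg. To lose a fifth of our sAPPα, we would need it enriched on the wall some fortyfold over the average protein, and on one plastic specifically. A difference of a few percent at most is more plausible, and we can look for it by comparing tube types within the stable group.

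Could the fluid itself distort a no-wash assay? We have diluted an already protein-poor matrix tenfold before adding reagents, and time gating removes most background fluorescence. There is little reason for what remains to differ by 25% between matched groups.

So, with readings inside the standard range, we can reasonably say that CSF sAPPα is about 25% higher on average in the patients who progressed, with the uncertainty given by our interval. We should report the tube imbalance, but it is unlikely to explain the result. This is an association in this cohort, and it does not yet establish increased α-secretase activity, a causal role or useful prediction for individual patients.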